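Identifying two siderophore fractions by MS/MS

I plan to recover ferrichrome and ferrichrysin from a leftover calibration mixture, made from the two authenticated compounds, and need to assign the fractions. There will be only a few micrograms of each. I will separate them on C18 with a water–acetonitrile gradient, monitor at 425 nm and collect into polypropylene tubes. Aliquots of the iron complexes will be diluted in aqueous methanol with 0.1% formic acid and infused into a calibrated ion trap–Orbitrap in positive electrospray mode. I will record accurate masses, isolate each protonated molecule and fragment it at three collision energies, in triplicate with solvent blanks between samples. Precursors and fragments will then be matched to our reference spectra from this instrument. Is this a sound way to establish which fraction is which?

What matters most is whether these two compounds could be confused by mass. Both are cyclic hexapeptides with three modified ornithines that bind iron, but ferrichrome has three glycines where ferrichrysin has one glycine and two serines. Their protonated iron complexes should therefore appear near m/z 741.24 and 801.26. That gap of about 60 is unmistakable on your instrument, and ordinary sodium or potassium adducts would not make one resemble the other. An acetic acid adduct of ferrichrome would match the heavier formula, but you are using formic acid, and such a loose adduct would fall apart readily on activation.

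Isomers would deserve attention in a culture extract, because cyclic peptides can open at several positions and give fragments that leave the residue order uncertain. Here the mixture was made from two authenticated compounds, so you only need to choose between known identities. Reference spectra from the same instrument provide ample confirmation without any sequencing.

Iron loss or exchange is also unlikely to mislead you. These trihydroxamate complexes bind ferric iron very tightly and should tolerate brief handling in 0.1% formic acid. Any small amount of free ligand or aluminium complex would have a distinct mass and lack the iron isotope pattern. Monitoring at 425 nm suits the intact complexes, and if the chromatographic peaks overlap, both precursors will show up in the full scan. Your solvent blanks will distinguish that from carryover.

The quantity should be sufficient as well. As a rough estimate, one microgram in a millilitre gives a little over one micromolar, which is normally comfortable for electrospray. Infusing at a few microlitres per minute would let you collect all the spectra from a modest portion of each fraction.

I see very little risk of assigning the fractions the wrong way round, and I am highly confident that the method answers your question. Accurate mass should settle the identities by itself, with fragmentation supplying a useful confirmation. Go ahead as planned.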